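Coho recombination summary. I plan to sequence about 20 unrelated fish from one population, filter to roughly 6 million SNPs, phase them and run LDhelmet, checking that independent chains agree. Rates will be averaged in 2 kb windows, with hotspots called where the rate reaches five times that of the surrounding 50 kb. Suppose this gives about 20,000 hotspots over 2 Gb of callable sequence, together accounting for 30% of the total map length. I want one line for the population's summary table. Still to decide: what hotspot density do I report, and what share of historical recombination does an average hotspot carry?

Let's start with the denominators. We have 20,000 hotspots in 2,000 Mb of callable sequence, giving 10 per Mb, or one per 100 kb. Together they carry 30% of the map, so the mean share is 0.30 divided by 20,000, which is 0.000015, or 0.0015%.

We can check that these figures fit together. If each hotspot occupies about one 2 kb window, they cover 40 Mb, or 2% of the callable sequence. Putting 30% of recombination there makes them about 15 times the genome average and 21 times the average outside hotspots, comfortably consistent with a fivefold threshold.

Could noise be driving the calls? We have about six SNPs per window and 40 haplotypes, so some marginal calls will be false and some weak hotspots missed, even when chains agree. But the average call sits well above the cutoff, and we are summarising hotspots detected under a stated rule. That uncertainty calls for rounded figures and a definition in the footnote, without giving us grounds to adjust either number.

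We might also worry that LDhelmet measures recombination scaled by effective population size. A common scaling factor cancels when we divide hotspot map length by total map length. Local variation from selection remains, but it would have to differ systematically between hotspots and the remaining sequence to shift the share much, and nothing here suggests that.

So our line can read: “About 20,000 LD-inferred hotspots; 10 per Mb of callable sequence (one per 100 kb); 30% of historical recombination in total; mean 0.0015% per hotspot.” We can footnote that calls use 2 kb windows at five times the surrounding 50 kb, and that shares refer to the inferred map of the callable genome.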